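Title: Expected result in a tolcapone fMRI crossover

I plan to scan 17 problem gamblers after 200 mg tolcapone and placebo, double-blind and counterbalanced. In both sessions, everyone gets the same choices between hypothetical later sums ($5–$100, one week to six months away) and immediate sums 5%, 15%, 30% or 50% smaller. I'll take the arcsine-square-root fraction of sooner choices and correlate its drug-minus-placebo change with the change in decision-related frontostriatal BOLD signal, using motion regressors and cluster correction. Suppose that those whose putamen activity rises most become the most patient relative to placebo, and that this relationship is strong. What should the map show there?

The sign follows from how you define the two differences. Your behavioural score is the fraction of sooner choices, so a higher value means greater impatience. The arcsine-square-root transform increases steadily from zero to one, so it preserves the direction of each person's change. Someone who becomes more patient on tolcapone therefore has a negative drug-minus-placebo score.

If that person's putamen activity rises, their drug-minus-placebo BOLD difference is positive. Across participants, the largest BOLD increases will then pair with the most negative behavioural changes, giving a downward slope. This does not require any change in the group's average activity or choices, because the correlation concerns differences between people.

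With 17 participants, a two-sided voxel threshold of p < 0.001 corresponds to a correlation of roughly 0.7 in magnitude, so a strong relationship extending over enough voxels can survive cluster correction. The map should show a cluster of negative correlation in the putamen, with greater increases in activity on tolcapone accompanying greater reductions in sooner choices.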